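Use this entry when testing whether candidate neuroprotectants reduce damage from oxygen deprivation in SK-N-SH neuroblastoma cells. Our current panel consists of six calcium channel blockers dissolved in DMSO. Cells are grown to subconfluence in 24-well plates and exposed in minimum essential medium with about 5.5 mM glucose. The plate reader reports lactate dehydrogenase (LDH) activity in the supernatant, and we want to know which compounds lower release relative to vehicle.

1. **Keep 10% fetal calf serum present before and during exposure.** Omitting it avoids background LDH and drug binding, but can also eliminate most of the damage. Serum drives protein synthesis, a large ATP expense, and resting cells seem able to get by on glycolysis. Do not assume a lower percentage will do.
2. **Deoxygenate fresh, fully supplemented medium.** Allow about 15 hours under 95% N₂/5% CO₂, so that dissolved oxygen does not delay the insult.
3. **Run a pilot first.** Compare hypoxic and normoxic plates, each with and without serum, at 24, 48 and 72 hours. Select definite but submaximal injury. The serum effect has been shown in only one line, and findings elsewhere are mixed: some glioma and lung cancer cells suffer more hypoxic death with less serum.
4. **Change the medium immediately before hypoxia.** Give each well 500 µL containing drug or matched DMSO, so that treatment and insult begin together.
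5. **Include 5 µg/mL cycloheximide.** Blocking translation conserves ATP, making this the positive control for protection.
6. **Provide blanks and maxima for every condition.** Cell-free medium accounts for serum LDH, and separate Triton-lysed wells account for unequal growth. Report percent release as 100 × (sample − blank)/(maximum − blank).
7. **Measure ATP per unit protein at about 12 hours.** Depletion can be maximal well before LDH escapes. Caspase-3 is a poor substitute because it may remain inactive.
8. **If damage is slight, review serum and growth state as well as chamber seals.** Dense, quiescent cultures or high glucose might delay injury, and an uninjured plate cannot reveal protection.
9. **Measure protein synthesis for each hit.** Treatments that slow translation are expected to protect, so a lower LDH value alone does not show that channel blockade was responsible.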